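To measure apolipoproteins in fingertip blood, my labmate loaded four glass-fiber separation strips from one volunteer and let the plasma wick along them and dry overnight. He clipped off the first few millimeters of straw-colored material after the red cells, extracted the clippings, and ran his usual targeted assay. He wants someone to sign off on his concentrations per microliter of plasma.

Clipping beside the red cells assumes that clear plasma is uniform, but the nearest 5 mm can be almost twice as rich in recoverable protein as the remainder. His values probably run high. He should repeat the work, dropping that band and extracting the entire stretch from 5 to 20 mm, where the decline is mild. If proteins then rise or fall together between replicates, he should scale each strip by mean total protein divided by its own total, retaining the originals. Support for these distances is narrow, so he should confirm them with serial 5 mm slices.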